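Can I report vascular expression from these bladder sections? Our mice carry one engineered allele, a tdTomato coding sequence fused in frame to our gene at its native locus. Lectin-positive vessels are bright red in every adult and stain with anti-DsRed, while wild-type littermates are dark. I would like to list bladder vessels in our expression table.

Yes. Red bladder vessels are suspect when they come from Ai65F, a separate stop-cassette reporter whose own promoter can produce tdTomato in visceral vessels without Flp. Such crosses need reporter-only controls for each organ. Your tdTomato is made as part of the gene's own protein, so there is no separate promoter or stop cassette to leak. The dark littermates also address autofluorescence and nonspecific staining. List the vessels as expressing the tagged protein, and show the lectin overlay beside a wild-type section at the same exposure.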